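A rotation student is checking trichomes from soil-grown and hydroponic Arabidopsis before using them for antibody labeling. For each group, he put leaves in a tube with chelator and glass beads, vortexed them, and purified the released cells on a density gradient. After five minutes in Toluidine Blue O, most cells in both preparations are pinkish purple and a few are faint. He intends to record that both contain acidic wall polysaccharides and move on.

**1. How do these colors come about?**

The dye enters the wall and binds acidic polysaccharides, including pectin, giving a pinkish purple color. The result therefore depends on access as well as composition. Arabidopsis trichomes freed by gentle stirring in chelator mostly remain pale after five minutes and should have about an hour, even after gradient purification. Their walls are probably less damaged and slower to admit dye, though the cause is not settled. Reading such cells early can falsely suggest that the chelator has removed their pectin.

**2. Is five minutes enough for this student's samples?**

Yes, it is. Both groups were vortexed with glass beads, and trichomes harvested that way mostly stain within five minutes. There is no gently stirred group to lag behind, and the color he sees is what this handling should produce. A few faint cells do not overturn the finding that both preparations contain acidic polysaccharides. He can accept the result without an hour-long incubation.

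**3. How should he perform and record this routine check?**

He should wash the cells into phosphate-buffered saline and move 20 µL to a fresh tube with a trimmed pipette tip. He then adds 20 µL of 0.02% (w/v) Toluidine Blue O in water, making the final concentration 0.01%, and gives both groups the same five minutes. If the surrounding liquid is too dark, he rinses briefly. He mounts the cells in water or buffer, examines them under bright field, and lists pinkish purple, faint and clear cells in separate columns, counting only the first as positive.

His notebook can state that trichomes from both growing conditions stain for acidic polysaccharides, consistent with the presence of pectin. It should not claim equal amounts or complete retention, because the stain establishes neither. With that entry made, he can proceed to antibody labeling as planned.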